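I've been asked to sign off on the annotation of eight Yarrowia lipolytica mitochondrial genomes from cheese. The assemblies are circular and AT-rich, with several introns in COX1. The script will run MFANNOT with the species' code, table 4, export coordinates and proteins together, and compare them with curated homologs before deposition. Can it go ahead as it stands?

One option will both position the genes and translate them. That causes trouble when the option needed for reading also admits spurious beginnings. Saccharomyces has this conflict: its table 3 lets MFANNOT start at AUAs in the flanks, so its genes should be located with table 4 and translated afterwards with table 3.

Do I have that conflict? My flanks will certainly contain AUA, but MFANNOT would have to accept it as a start, and I'm already using the table that avoids this. Table 4 is also how Yarrowia actually reads its genes, so a separate translation would just reproduce the same proteins. I'll approve the single run and keep both outputs.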